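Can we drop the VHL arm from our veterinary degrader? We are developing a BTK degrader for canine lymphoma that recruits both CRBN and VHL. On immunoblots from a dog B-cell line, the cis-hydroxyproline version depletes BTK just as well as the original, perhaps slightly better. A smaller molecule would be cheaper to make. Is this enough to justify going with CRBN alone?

Such blots can arise when the epimer builds up more inside cells, letting CRBN compensate for a substantial lost VHL contribution. Your question is therefore still open. Run the original compound in matched wild-type and VHL-knockout dog cells, comparing degradation potency and speed. If either suffers across independent clones, VHL is helping. Also measure each compound's CRBN tracer IC50 in live and lysed cells. Equal lysed values with a lower live/lysed ratio for the epimer suggest extra exposure. Evidence for that effect is sparse, so test your own pair.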